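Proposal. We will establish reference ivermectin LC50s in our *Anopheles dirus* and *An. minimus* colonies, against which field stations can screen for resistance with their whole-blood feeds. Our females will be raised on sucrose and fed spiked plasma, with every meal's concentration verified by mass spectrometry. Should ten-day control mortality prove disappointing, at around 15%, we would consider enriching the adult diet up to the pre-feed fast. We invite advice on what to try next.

Review. Loss of drug to the tubes would be most reviewers' first concern, but assaying each meal covers it. What strikes me is that the method would be tuned by how well untreated animals fare, although its purpose is to measure how treated ones die. A change that leaves controls healthy, or makes them healthier, can also move the dose-response curve, and the controls will give no warning.

Both diet and meal fall into this category. Multivitamins continued until the fast raise the *An. dirus* LC50 by about 70%. Plasma also makes ivermectin less lethal to that species than whole blood does, so the reference would be too high and could conceal emerging resistance. In *An. minimus*, plasma is more lethal, so ordinary field mosquitoes could look resistant. This reversal has no known explanation, and not even the direction of a correction can be borrowed between species.

If control mortality disappoints, offer 5% multivitamin syrup with 5% sucrose for just the first 48 hours after emergence, then 10% sucrose, changing the cotton daily. Give only water for 16–20 hours before feeding at 5–7 days old. This appears to improve survival with much less LC50 inflation, though evidence for the benefit is thin. Initially, keep a sucrose-only group from the same cohort, to check that baseline mortality stays low without a material shift in LC50. Whichever diet is adopted, determine both reference values in fresh whole blood.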